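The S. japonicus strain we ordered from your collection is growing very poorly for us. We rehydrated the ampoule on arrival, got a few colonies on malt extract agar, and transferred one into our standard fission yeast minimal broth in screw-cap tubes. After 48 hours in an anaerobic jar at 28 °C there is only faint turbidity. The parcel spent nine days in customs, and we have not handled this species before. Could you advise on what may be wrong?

Most likely the strain is fine, but a freshly revived culture has struggled with a small inoculum, minimal medium and anaerobiosis all at once. The customs delay may have reduced survival, but a few colonies are enough. We suggest the following:

1. Restreak two or three colonies on YES agar (0.5% yeast extract, 3% glucose, 2% agar and 225 mg/L each of adenine, histidine, leucine, uracil and lysine). Incubate in air at 30 °C for two to three days.
2. Check for fission cells, larger than those of S. pombe, and examine your faint broth for bacteria. Resuspend it first, since settled cells can disguise growth.
3. Grow an overnight YES culture and freeze some in 20% glycerol at −80 °C.
4. Check the strain sheet for auxotrophies and supplement your minimal medium accordingly.
5. Inoculate washed, actively growing cells at OD600 0.1 into YES and minimal broth, each in air and in the jar. Include an oxygen indicator and loosen the caps so that gas can exchange. Passage once more, since reserves made in air support a few divisions.

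Failure in both minimal cultures points to the medium or a missing supplement. Anaerobic growth in Edinburgh Minimal Medium (EMM) varies between laboratories for unknown reasons, so a healthy strain may fail only in anaerobic minimal broth. If so, use YES, which needs no added sterols, or try adding 0.1% yeast extract and allow four days.

If growth is poor even in aerobic YES, please send us the strain and batch numbers so that we can look into a replacement.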